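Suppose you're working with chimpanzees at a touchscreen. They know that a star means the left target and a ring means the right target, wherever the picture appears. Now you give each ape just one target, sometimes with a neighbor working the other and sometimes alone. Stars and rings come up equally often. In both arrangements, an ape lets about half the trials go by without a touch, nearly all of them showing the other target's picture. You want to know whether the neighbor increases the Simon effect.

Most of you would start by taking compatible minus incompatible accuracy and comparing it between the two arrangements. Here, you would be right.

When would you be wrong? Imagine an ape that has learned only that every trial calls for a touch. Leave it one target and it hits that target every time. It gets half the compatible trials right and half the incompatible trials right, and you get a zero from arithmetic alone. Teach that ape to wait, and your supposedly social effect might turn up with nobody next door. The evidence there is limited, and different groups find different things, so always count the responses to each picture yourself.

But remember which trials our chimpanzees let pass. They skip the other target's picture, so they already know when to wait. We go straight to a binomial mixed model, with ape as a random effect, and test compatibility by condition. If the effect is larger in company, our next experiment uses a matched nonsocial stand-in, to see whether the neighbor is merely a landmark.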